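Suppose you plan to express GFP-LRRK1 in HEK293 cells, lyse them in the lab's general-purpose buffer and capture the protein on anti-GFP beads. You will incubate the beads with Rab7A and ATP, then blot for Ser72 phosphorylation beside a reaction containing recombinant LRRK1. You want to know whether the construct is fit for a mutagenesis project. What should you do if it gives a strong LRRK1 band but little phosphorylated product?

Look at the detergent before redesigning the construct. GFP-LRRK1 prepared from HEK293 cells in 1% Triton X-100 is less active than the same protein prepared in 0.3% CHAPS or 1% digitonin. Recovery is similar in all three, so a strong band does not show that activity has been preserved.

Lyse fresh cells in 0.3% (w/v) CHAPS with phosphatase inhibitors, and leave Triton out of every buffer, including the washes.

Bind 1 mg of lysate to 10 µL of packed anti-GFP nanobody beads for two hours. Wash in 25 mM HEPES pH 7.5 with 10 µM GTPγS, twice with 500 mM NaCl and once with 150 mM NaCl, then once in kinase buffer. React with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C.

Keeping the reaction and blots linear, calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal. Expect activity closer to the recombinant benchmark, though not necessarily equal to it. If the CHAPS preparation stands well above a kinase-inactive control, proceed with the construct.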